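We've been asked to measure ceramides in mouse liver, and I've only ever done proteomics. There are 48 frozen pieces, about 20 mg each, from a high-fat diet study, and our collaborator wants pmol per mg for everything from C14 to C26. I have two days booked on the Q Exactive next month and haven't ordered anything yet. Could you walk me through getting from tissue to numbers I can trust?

Use LC-MS with internal standards added before extraction.

1. Order deuterated ceramides (C16, C18, C24, C24:1), unlabelled standards spanning your range and a 2.1 mm C18 column now.
2. Weigh frozen, homogenise cold, and spike 2 mg equivalents with roughly 50 pmol of each deuterated standard.
3. Extract with MTBE/methanol/water (10:3:2.5) in glass. Dry the upper phase and redissolve in 200 µL methanol/isopropanol.
4. Run a 20-minute aqueous acetonitrile to isopropanol gradient with 10 mM ammonium formate, using positive full scan at 70,000. Confirm identities with the m/z 264.27 fragment.
5. Spend day one checking linearity and loading, then run randomised samples with blanks and pooled QCs (CV below 20%).
6. Calibrate area ratios in Skyline and divide by tissue mass extracted. Flag species without matching standards as estimates.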